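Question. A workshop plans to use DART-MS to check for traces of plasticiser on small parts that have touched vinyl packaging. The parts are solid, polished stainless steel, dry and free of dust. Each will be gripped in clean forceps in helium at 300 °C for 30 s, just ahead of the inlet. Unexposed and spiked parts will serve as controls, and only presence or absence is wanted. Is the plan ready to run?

Model answer. An uncovered object will stand in hot gas moving towards an inlet, so one should ask whether any of it can travel as particles. Where that happens, trapped debris can add its signal to later samples. Dried leaves in forceps are an example, as they can scorch and shed despite looking intact.

This requires material that is loose already or that heat and flow can break up. Polished stainless steel neither chars nor crumbles at 300 °C, and these parts carry no dust or droplets. The trace of plasticiser leaves as vapour, which is what the measurement requires. The plan is ready. Present the parts directly in forceps, and judge each against the unexposed and spiked controls as proposed.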